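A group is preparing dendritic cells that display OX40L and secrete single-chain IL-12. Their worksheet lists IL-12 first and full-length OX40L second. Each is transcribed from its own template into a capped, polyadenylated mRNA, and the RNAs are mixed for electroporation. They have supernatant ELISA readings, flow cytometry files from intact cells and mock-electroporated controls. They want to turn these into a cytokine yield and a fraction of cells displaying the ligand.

Start by tracing each protein back to the reading frame that makes it. When a type II membrane protein such as OX40L follows a secreted protein in one 2A-linked frame, surface display can almost vanish despite normal secretion. That finding rests on 4-1BBL with IL-12, and it makes ligand-first the default for such fusions. Here each protein has its own mRNA. Neither is downstream of the other, so the worksheet order is irrelevant and the ordinary calculations follow.

Secreted cytokine accumulates in the medium, so its mass is concentration multiplied by volume. After correcting for sample dilution:

Yield per cell = (sample concentration − mock concentration) × medium volume ÷ cells plated.

Antibody cannot enter intact cells, so specific staining comes from surface ligand. Set the positive gate with a fluorescence-minus-one control, which gives:

Displaying fraction = live single cells above the gate ÷ all live single cells.

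Report the mock fraction beside it, since dendritic cells can make their own OX40L, and state the collection time. The RNAs need no redesign.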